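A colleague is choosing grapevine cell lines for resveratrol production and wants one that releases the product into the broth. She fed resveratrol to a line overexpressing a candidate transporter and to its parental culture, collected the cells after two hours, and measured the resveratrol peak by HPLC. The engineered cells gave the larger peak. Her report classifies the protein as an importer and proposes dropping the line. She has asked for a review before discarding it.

Most people would begin as she did, by comparing resveratrol inside the cells and taking more to mean uptake. However, grapevine cells convert resveratrol to glucosides such as piceid, which her peak leaves out. Where conjugation is rapid, an exporter can raise the small free pool while depleting the much larger stored one. She could be discarding the very line she wants. I recommend repeating the assay as follows.

1. Profile fed and unfed parental cultures by LC-MS to identify derivatives and the resveratrol they make themselves. Each added hexose contributes 162.053 Da, and isomers may appear.
2. Feed both lines at the same cell density, with any induction treatment matched and unfed flasks for background. Filter them and freeze cells and broth at once.
3. Extract the cells with acidified methanol. Quantify resveratrol and its conjugates in extract and broth, using piceid to calibrate glucosides. On her HPLC, she can instead measure before and after β-glucosidase digestion, provided she verifies that it goes to completion.
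4. Convert to moles per flask, correct for background, and sum all forms in cells (C) and broth (M). Calculate recovery as (C + M)/amount added. Resveratrol can also be oxidised, and greater loss in one line could resemble transport.
5. Compare C/(C + M) between lines. This is the number that should decide the matter. A lower value with more in the broth supports net export, and the converse supports import. An unchanged value with a shifted ratio of free to conjugated compound suggests altered metabolism or compartmentation.

The reversal rests on limited evidence and may not apply to this protein. If the first step finds almost no metabolism, resveratrol in cells and broth will suffice. Identifying which form is carried would need a cell-free system such as liposomes. For now, she should keep the line and report the larger peak without a direction.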